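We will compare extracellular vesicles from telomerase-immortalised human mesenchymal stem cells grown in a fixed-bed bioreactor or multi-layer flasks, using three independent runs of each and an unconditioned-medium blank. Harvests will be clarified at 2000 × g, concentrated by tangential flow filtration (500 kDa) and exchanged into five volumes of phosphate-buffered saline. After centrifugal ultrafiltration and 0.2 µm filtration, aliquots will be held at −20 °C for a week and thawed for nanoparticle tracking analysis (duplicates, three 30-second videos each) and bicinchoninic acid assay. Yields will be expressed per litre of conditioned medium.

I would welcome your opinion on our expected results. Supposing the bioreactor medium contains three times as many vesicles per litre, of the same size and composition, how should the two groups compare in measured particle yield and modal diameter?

Both harvests go through the same clarification, concentration, buffer exchange and filtration. Each step loses some material, but vesicles of the same size and composition should be recovered in similar proportions. Expressing yield per litre of conditioned medium accounts for differences in harvest volume and concentration factor, while the unconditioned-medium blank shows how many particles the medium itself contributes.

Storage deserves a moment's thought, because freezing in phosphate-buffered saline at −20 °C can rupture or aggregate some vesicles, lowering counts and nudging sizes upwards. To distort this comparison, though, it would have to affect one group much more than the other. Here, equivalent vesicles spend the same single week in the same buffer and are thawed once, both as concentrated preparations. If each lost, for illustration, a quarter of its particles, the ratio would still be three to one. A modest amount of aggregation would also affect the upper tail and mean diameter more than the mode. The storage step therefore should not change the conclusion.

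With samples diluted into the instrument's working range and recorded at the same settings, a threefold difference is well beyond the usual imprecision of nanoparticle tracking. You should expect the bioreactor to give roughly three times the measured particle yield per litre, with some scatter between runs, and essentially the same modal diameter as the flasks.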